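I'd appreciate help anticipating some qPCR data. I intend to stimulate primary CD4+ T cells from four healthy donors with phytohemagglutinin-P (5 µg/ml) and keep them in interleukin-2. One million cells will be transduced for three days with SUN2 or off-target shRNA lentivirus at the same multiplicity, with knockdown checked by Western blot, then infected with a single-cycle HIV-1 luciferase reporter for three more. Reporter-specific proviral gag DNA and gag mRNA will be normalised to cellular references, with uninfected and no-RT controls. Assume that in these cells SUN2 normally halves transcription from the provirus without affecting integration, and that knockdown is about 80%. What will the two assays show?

I'll set unrepressed transcription at 1, making the control 0.5. With a fifth of SUN2 remaining, proportional repression gives 0.9, while a simple saturating relationship gives about 0.83. That is roughly a 1.7 to 1.8-fold rise. Three days allows knockdown to develop before infection, and another three comfortably covers integration and expression.

Could six days of shRNA treatment alter the cells enough to imitate this? Both arms receive the same stimulation, interleukin-2 and vector dose, so general transduction stress should largely cancel. A SUN2-specific loss of fitness would not, but poorer activation would usually lower infection and transcription. Mimicking the result would require nearly doubled expression per provirus with unchanged DNA, which seems unlikely.

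I also wonder about signal and background. A 100 ng DNA input represents roughly 15,000 cells, so even 1% infection gives about 150 copies. Reporter-specific detection excludes the shRNA vector's residual gag sequence.

I expect essentially unchanged proviral gag DNA and about 1.7 to 1.8 times as much gag mRNA after knockdown, or roughly 0.8 cycles earlier after normalisation. Absolute levels will vary among donors, so the rise will be clearest as mRNA per provirus within each donor. Uninfected and no-RT controls should be negative or negligible.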